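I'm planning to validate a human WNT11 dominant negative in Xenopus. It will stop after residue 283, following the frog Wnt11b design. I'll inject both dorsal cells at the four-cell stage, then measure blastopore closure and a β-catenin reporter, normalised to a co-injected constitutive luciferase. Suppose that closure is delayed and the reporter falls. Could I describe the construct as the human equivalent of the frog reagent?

Best answer: Most people would ask about uneven reporter delivery, but your second luciferase corrects for that. Look instead at where the claim of equivalence comes from. You have copied a boundary from a related protein, and matching boundaries needn't produce matching amounts or activities. Only an assay specific to the intended action can show that the design survived the move.

Yours can't, because full-length Wnt11 also disturbs gastrulation and lowers that reporter. Meanwhile, the 283-residue human form is a poorly accumulating, weak inhibitor, probably an unstable one. You could get both hoped-for results and endorse a reagent that later misses real effects.

Even with the conserved cysteine intact, the best truncation needn't be the same in two orthologs. Taking off a further 12 residues increases the human protein's potency and decreases the frog protein's. Clone stops after 271 and 283, with a few neighbours if possible, and avoid terminal additions. Inject equal doses into one clutch, including full-length and frog dominant-negative groups. Check the human proteins on a loading-normalised western against an epitope they all carry. Record left, right, bilateral and absent pitx2c separately. Overactivation mainly produces the bilateral class, so keep the well-expressed construct that best increases the absent class. The favourite is 271, though it isn't a proven optimum.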